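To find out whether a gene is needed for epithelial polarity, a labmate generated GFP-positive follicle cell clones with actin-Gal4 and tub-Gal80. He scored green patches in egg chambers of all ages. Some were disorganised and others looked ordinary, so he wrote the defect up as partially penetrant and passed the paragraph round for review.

The ordinary patches may not be mutant. GFP can escape repression from stage 6 onward, probably because Gal4 exceeds Gal80's capacity, making complete penetrance look partial. Support for this is anecdotal, so he should inspect matched flies without FLP.

He should recount using only chambers younger than stage 6, and genotype older ones by loss of a ubiquitin-driven nuclear marker. Since injury can remove marker and polarity staining from seemingly intact cells, he must dissect gently, pipette only fixed tissue, and check for false patches in identically handled ovaries unable to form clones.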